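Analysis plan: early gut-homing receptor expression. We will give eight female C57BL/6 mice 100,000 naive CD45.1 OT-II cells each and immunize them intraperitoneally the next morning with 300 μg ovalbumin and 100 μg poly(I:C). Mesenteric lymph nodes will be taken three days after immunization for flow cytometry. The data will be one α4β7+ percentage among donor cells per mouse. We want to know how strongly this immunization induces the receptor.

Each percentage arises from both the immunization and the number of cells transferred. With this protocol, transfers of 50,000–200,000 OT-II cells give a higher day 3 α4β7+ fraction in mesenteric nodes than a transfer of 5,000. Reporting our 100,000-cell mean alone would therefore credit the immunization with something partly due to cell dose. The fractions converge by day 5, so a later check would miss this.

We will add eight mice receiving 5,000 cells from the same preparation. They will be immunized identically, and their nodes will be collected alongside the others on day 3. Both groups will share one staining mix and the same gates.

The mouse will be the unit of analysis. We will calculate:

Difference = mean α4β7+ percentage after 100,000 cells − mean α4β7+ percentage after 5,000 cells.

Neither group will be described as the natural response, since which dose comes closer is unsettled. The main results table will give both transfer sizes, both means, and the difference in percentage points with its 95% Welch confidence interval.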